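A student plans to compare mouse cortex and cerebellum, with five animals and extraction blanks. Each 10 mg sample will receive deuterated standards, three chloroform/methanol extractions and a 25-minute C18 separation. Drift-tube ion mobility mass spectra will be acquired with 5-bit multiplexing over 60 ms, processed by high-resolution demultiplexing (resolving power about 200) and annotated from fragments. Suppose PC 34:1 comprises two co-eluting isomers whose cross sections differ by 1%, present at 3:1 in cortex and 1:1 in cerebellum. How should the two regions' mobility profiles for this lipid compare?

I'll follow the two isomers from the tissue onward. Three chloroform/methanol extractions should recover nearly all the PC, and whatever stays in the pellet or on the glass should contain both isomers in their original proportion. They co-elute and share a headgroup, so they should experience similar suppression and form adducts similarly. Their ratio should therefore reach the drift tube largely intact, provided I compare the same adduct in both regions.

At a resolving power of 200, each peak is about 0.5% wide at half height. A 1% difference puts them two widths apart, leaving a valley of roughly 12% of peak height for an equal pair. That is enough to measure both.

Could other brain compounds create or shift peaks during demultiplexing? The decoding works within each m/z channel, so most of the extract never contributes to this trace. An interferent would have to match both retention time and mass near m/z 760.585, and supply tens of percent of the signal to mimic or erase this contrast. The second isotope peak of PC 34:2 is close in mass, but it is a small fraction of a less abundant lipid that normally elutes earlier. Against one of the brain's dominant lipids, such interference should be minor.

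That abundance makes me wonder about the last step, where detector saturation could flatten the taller peak and distort decoding. Multiplexing helps by spreading the ions over 16 packets, and an unchanged ratio in a diluted injection would confirm that the loading is suitable.

I expect two nearly baseline-resolved peaks at the same positions in both regions, about 1% apart in cross section. Cortex should show a main peak and a distinct partner with about a third of its area, while cerebellum should show a roughly equal doublet.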